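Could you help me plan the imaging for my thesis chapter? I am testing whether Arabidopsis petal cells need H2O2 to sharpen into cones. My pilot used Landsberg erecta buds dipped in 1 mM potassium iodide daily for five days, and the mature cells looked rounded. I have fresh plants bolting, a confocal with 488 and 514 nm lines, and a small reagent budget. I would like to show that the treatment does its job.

Budget for two dyes. Repeated potassium iodide (KI) lowers the H2O2 signal but raises the superoxide signal in mature petals, apparently because H2O2 normally restrains superoxide. An H2O2 stain alone would look like success while missing the second change.

1. Establish mock, 1 mM KI and 5 mM n-propyl gallate groups, giving five daily doses from stage 7. Propyl gallate is your superoxide-scavenging control.
2. Harvest at stage 14, when both signals normally peak. Allocate sibling petals to the two stains, each made in 50 mM phosphate buffer, pH 7.4.
3. Detect superoxide with 40 µM dihydroethidium (DHE) for 30 minutes, using 514 nm excitation and 520–600 nm emission.
4. Detect H2O2 with 10 µM CM-H2DCFDA for 30 minutes, followed by three buffer washes. Use 488 nm excitation and 500–570 nm emission.
5. Adjust the DHE gain on KI petals, since they should be brightest and could saturate otherwise. Adjust CM-H2DCFDA on mock. Inspect the remaining groups, then leave the settings alone.
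6. Measure midway along the adaxial blade. Avoid the flat basal cells, which lack the developmental rise.
7. For each dye, calculate (treated − background)/(mock − background). Expect KI to fall below one for CM-H2DCFDA and exceed one for DHE. Propyl gallate should bring DHE below one.

Treat these as relative readings, since neither dye is fully specific. The superoxide increase looks large but has only images behind it, and results vary between labs. Let step 7 establish what happens with your accession and schedule.

If DHE rises, your chapter should report both shifts and say that rounding could follow from either or both. One sensible, untested extension is to add increasing amounts of propyl gallate to KI until DHE matches mock, then see whether rounding persists. Stop at that match, because removing too much superoxide also widens tips.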